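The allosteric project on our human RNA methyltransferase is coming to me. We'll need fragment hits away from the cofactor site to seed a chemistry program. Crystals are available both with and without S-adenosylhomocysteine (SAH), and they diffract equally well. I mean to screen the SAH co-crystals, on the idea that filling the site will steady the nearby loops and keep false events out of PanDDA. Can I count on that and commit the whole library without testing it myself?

No, I can't. The remedy is established for human deoxyhypusine synthase with NAD, and I have a different enzyme and a different ligand. SAH might order my loops, or they might stay disordered with it bound. Equal resolution won't distinguish those outcomes, as a crystal can diffract well while a few loops generate a mass of misleading events. That would leave the chemists with little they could trust.

The test is small. I'll collect a few datasets of each form and put the cofactor-site loops side by side, looking at continuity of density and at B-factors relative to the rest of the protein.

Poor loops in both forms would mean trying a new construct or packing. Firm, reproducible loops without SAH would make an apo pilot reasonable. If SAH is what orders them, my plan stands, and blocking its pocket costs little in a search for allosteric sites.

I'll put both forms in the next dewar, and default to SAH co-crystals if no beamtime comes up before the screen.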